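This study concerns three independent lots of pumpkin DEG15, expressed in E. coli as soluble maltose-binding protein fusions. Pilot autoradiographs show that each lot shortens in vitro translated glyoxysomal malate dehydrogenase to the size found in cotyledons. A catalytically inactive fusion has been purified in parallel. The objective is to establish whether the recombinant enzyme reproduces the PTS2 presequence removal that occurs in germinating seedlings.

Lots will be classified on thiolase and glyoxysomal citrate synthase precursors. The pilot establishes only proteolytic activity, because the malate dehydrogenase junction also yields mature product when attacked nonspecifically.

Each lot will be prepared afresh and examined for degradation. Radiolabelled substrates will be precleared (50,000 × g, 20 minutes) and mixed with enzyme in equal 10 µL volumes. Reactions at 30°C will receive 2 mM calcium with calmodulin or 2.5 mM EDTA/EGTA, and will be read at three hours and the next morning.

- A lot passes if both deciding substrates produce distinct mature-sized bands that buffer and inactive fusion do not produce.
- Every other lot fails, however completely it converts malate dehydrogenase.
- Loss of 0.13% β-casein across 0, 4 and 24 hours at 30°C is recorded as general proteolysis.

Three failures are plausible even with the cofactors, and would trigger deg15 knockout complementation with no relaxation of these rules. No recombinant positive control is established, so dimer from plant tissue, if obtainable, will be used to check the assay.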